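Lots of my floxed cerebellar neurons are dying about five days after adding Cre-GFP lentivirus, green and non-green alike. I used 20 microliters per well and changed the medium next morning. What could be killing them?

My best bet is toxicity from the virus prep, with the medium change a close second. Because non-green cells die too, I'd suspect something affecting the whole well first.

- The prep may be too harsh. Crude supernatant carries spent medium and debris, and concentrating it can enrich toxic material. Try 1, 3, 10 and 20 µL, and keep the lowest dose that gives enough recombination. Clear the harvest through a 0.45 µm PES filter, and if it remains toxic, pellet it through 20% sucrose and resuspend in PBS.
- The medium change may be hurting them. Fresh medium removes conditioned survival factors, and fresh serum can contain enough glutamate to kill older neurons. If these are granule cells grown in 25 mM KCl, check that the replacement matched, although a potassium drop usually kills within a day or two. Save half the conditioned medium before infection and return it afterward, or skip the change at low doses.
- Cre or loss of your gene could still be responsible, and five days fits either. Non-green cells may have enough Cre to recombine without visible GFP, so stain for Cre before calling them uninfected. Cre toxicity usually eases with less virus or a weaker promoter.

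To separate these in one plating, run duplicate wells that are untouched, given only the medium change, given GFP-only virus, or given Cre-GFP. Prepare the viruses together, match their titers, and change the medium on both. Add Cre-GFP on wild-type neurons if you can, then count surviving cells at days 3, 5 and 7.

Death after the change alone implicates the medium, while death only in the virus wells, with both viruses, points to the prep or dose. If only Cre kills, death in both genotypes means Cre toxicity, and death only in floxed cells suggests a real phenotype. In that case, infect sparsely or analyze earlier. If untouched wells die too, check plating density, evaporation and glucose depletion.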